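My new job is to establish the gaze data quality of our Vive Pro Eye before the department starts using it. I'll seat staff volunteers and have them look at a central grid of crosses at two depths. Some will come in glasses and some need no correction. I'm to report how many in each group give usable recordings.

Counting first-attempt failures could make a poor fit look like an untrackable person. Glasses tend to trap the light-blocking flaps over the illuminators, and asking "Can you see?" won't reliably reveal it. I'll warm the headset to limit fogging, pull the flaps down, and recheck both before repeating any failed calibration. Informal experience says that usually suffices.

I should still expect worse accuracy and precision with glasses. So I'll fix the crosses relative to the head and base each session's verdict on the mean and standard deviation of its gaze-to-cross angle.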